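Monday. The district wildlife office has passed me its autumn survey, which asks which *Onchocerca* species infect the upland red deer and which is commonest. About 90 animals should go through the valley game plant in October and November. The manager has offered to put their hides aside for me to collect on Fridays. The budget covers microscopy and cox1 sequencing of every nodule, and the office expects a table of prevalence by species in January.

A table made from Friday's hides could name *O. jakutensis* the dominant species even if *O. flexuosa* were just as common. The first comes off with the skin, while the second mostly stays in the fascia of the back muscles. Doubly infected deer would look singly infected, however many nodules I sequenced.

My main task, then, is to ring the manager and ask for a place on the line between skinning and trimming. I will bring paired tags and take consecutive animals, so that obvious lumps do not decide who gets in.

For each deer I will search the flesh side of the hide, especially the lower back and thighs. Then I will turn to the carcass and work down the fascia from shoulder blades to sacrum, finishing with the thighs. Each nodule gets an animal number, surface and region. A carcass that gets past me goes down as unexamined.

The office's question also covers species that make no nodules, such as *O. skrjabini*. I will therefore take skin pieces of about 8 by 10 cm from the carpal joints and sternum. Methylene blue would show free worms, but shaving the skin and digesting it with subtilisin is more dependable.

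All identifications need morphology and cox1, since even *O. jakutensis* can lie free over the sternum. I must remember that *O. garmsi* may have no reference sequence.

Support for the split between surfaces is slim, so I will cross-tabulate species and surface to see how it holds at this plant. Each prevalence will use only deer searched in the right tissue. For a species never found, the upper 95% limit is about 3/(n × s), for n deer and detection probability s.

If the manager refuses, I will report the *O. jakutensis* proportion, describe *O. flexuosa* as inadequately sampled and possibly common, and recommend carcass inspection. I will offer neither a limit for it nor a ranking.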